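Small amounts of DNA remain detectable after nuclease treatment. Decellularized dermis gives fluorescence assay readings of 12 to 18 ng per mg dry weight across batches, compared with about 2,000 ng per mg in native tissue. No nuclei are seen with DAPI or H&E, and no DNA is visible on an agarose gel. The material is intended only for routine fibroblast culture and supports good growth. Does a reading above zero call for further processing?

No, further processing is not needed. Decellularized tissue almost always retains a trace of DNA, and fluorescence assays are sensitive enough to detect it. Your readings represent more than 99% removal, and the material satisfies the three commonly used benchmarks:

1. Double-stranded DNA should be below 50 ng per mg dry weight, and your batches are consistently well under that at 12 to 18.
2. Remaining fragments should be shorter than about 200 base pairs. Your blank gel is consistent with this, although it may simply reflect how little DNA is present.
3. No nuclear material should be visible with DAPI or H&E, and you see none.

Good fibroblast growth also shows that the material does the job you need. Another nuclease or detergent cycle would offer no practical gain, and extra detergent could strip glycosaminoglycans or leave toxic residue.

Keep the protocol as it is, and record the DNA value for each new batch. It would be worth revisiting only if readings climb toward 50 ng per mg, nuclei reappear or growth declines. If you later measure fibroblast numbers by DNA content, include unseeded pieces from the same batch and subtract their signal so that the background is not counted as cells.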